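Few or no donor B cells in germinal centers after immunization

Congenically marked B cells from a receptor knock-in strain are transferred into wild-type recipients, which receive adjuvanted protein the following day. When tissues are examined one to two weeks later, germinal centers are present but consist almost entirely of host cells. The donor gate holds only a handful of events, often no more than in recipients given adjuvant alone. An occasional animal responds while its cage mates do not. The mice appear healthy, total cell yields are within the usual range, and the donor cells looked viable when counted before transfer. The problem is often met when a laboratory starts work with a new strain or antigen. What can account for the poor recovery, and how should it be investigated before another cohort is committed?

Most likely, donor cells are too rare or bind too weakly to compete with host cells. Occasional responders suggest recruitment near threshold. Investigate in this order:

1. Stain naive donor cells with the actual immunogen. Poor binding calls for checking receptor expression and trying fresh antigen.
2. Count antigen-binding donor cells one day after transfer, since often only 5 to 10% engraft. Erratic counts suggest missed injections.
3. Follow unimmunized recipients to day 14. Disappearance suggests rejection, calling for backcrossing or suitable F1 hosts, or a short-lived, autoreactive population.
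4. If cells bind and persist, pilot 10,000, 100,000 and one million binders in three mice each, reading draining nodes on day 8. If you inject soluble HIV Env trimer intramuscularly, also try the same dose intraperitoneally and read the spleen. A usable trimer can prime poorly from muscle, possibly because it loses its structure.

Include a multimerized or higher-affinity antigen as a positive control. If only that works, improve the immunogen before committing another cohort.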